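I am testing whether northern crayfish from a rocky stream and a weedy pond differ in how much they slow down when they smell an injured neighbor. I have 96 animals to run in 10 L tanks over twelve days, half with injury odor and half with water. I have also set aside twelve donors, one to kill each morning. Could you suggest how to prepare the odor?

You need only three of those donors. Killing one each morning ties donor differences to testing day, and it is unnecessary because promptly frozen wound rinse stays active for about a month, even diluted to one donor per 10 L of working solution.

Chill three crayfish, including both sexes, for ten minutes and kill them by midline splitting without anesthetic. Cut across both claw palms and three abdominal joints, flushing each cut face with 10 mL of water. Filter and pool the 300 mL, then immediately freeze 10 mL portions at −20°C.

Each morning, thaw one and make it up to 100 mL. Deliver 20 mL within about 5 cm of each crayfish, and discard what remains after about 3.5 hours.

Laboratories have had mixed results with frozen cue, so check yours against water throughout. Add food odor before five-minute observations on either side of dosing, require 30 seconds of baseline movement, and score time moving as (after − before)/before. Active cue gives more negative scores than water.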